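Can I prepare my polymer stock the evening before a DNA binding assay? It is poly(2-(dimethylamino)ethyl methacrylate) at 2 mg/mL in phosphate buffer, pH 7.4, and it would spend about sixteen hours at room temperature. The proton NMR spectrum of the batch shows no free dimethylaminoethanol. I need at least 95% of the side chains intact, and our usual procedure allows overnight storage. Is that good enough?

Yes, follow your usual procedure. Overnight storage is a concern with the similarly named acrylate polymer, which loses roughly a tenth of its side chains in the first day under those conditions. Mild acid protects it much less than tenfold per pH unit, so tight limits require early and late rates at the storage pH. You have the methacrylate, whose polymer is far more resistant to hydrolysis. The acrylate figures do not apply, and sixteen hours should leave you comfortably within your allowance. Make the stock tonight and run the assay tomorrow.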